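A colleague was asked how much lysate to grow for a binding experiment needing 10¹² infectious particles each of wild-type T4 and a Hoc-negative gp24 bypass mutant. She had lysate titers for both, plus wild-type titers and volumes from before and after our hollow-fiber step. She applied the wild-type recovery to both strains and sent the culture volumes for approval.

Borrowing wild-type recovery assumes that retained phage survive equally well, but T4 missing both gp24 and Hoc can be inactivated during pumped filtration. Her mutant culture could therefore be too small. She should plan on gravity size exclusion and measure recovery on an aliquot as total plaque-forming units out divided by total in. The lysate volume needed is then 10¹²/(lysate titer × recovery), plus a margin, provided the eluate is concentrated enough. Evidence is too sparse to supply a standard loss figure, so using hollow fiber would require her own pilot beside wild type.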